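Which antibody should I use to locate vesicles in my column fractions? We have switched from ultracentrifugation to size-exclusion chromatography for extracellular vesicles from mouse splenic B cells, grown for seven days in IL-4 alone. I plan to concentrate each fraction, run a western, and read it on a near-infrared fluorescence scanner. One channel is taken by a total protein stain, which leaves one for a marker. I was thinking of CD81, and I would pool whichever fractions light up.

Give that channel to CD9. The column and scanner are new, but the cells are releasing the same vesicles, and their detectable tetraspanins follow the culture stimulus. With a week of IL-4 alone, CD9 is the dependable one on a western. CD81 is strong when LPS is included, while CD63 is strong with LPS and IL-4 together. If you pool by CD81, you could see nothing across the run and pour away the fractions you wanted.

Prepare the concentrated fractions in non-reducing SDS buffer and use an antibody against mouse CD9, looking at about 22–27 kDa. Put an equal volume of cell-free medium through the same workflow, because serum may bring its own CD9. Pool the early fractions whose signal clearly exceeds the matching blanks. If every lane is empty, check a known CD9-positive sample before blaming the column.

This marker pattern rests on limited, qualitative blotting, and your detection limit may differ. Run a dilution series of a pilot preparation, starting near 10 µg, to learn how little you can load.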